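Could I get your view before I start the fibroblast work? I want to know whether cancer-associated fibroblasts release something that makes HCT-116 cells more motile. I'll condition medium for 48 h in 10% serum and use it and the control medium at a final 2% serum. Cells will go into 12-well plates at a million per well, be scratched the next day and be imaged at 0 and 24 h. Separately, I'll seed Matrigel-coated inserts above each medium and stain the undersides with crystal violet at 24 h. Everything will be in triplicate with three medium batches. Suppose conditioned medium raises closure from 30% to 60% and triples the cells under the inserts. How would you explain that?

If this result led you astray despite tidy replicates, the first place I'd look is cell division, because neither endpoint shows how the cells got there. HCT-116 cells double in roughly 18 to 24 hours in full serum. To triple the underside count through growth alone, conditioned medium would have to add about 1.6 doublings beyond the control within a day, and cells must spend part of that day crossing the Matrigel. Even completely arrested controls would hardly allow that. Division could contribute to scratch closure, but those cells are crowded and in 2% serum, so the growth difference is probably modest. A parallel 24-hour cell count in both media would put a number on it.

The other place is the medium itself, since the fibroblasts consume things as well as releasing them. However, bringing 10% serum down to 2% implies a fivefold dilution with fresh medium, which largely evens out nutrients and pH. With the control diluted the same way, any remaining depletion should be small and would more likely hinder movement than produce gains this large.

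I'd therefore explain the result as you intend: the fibroblasts most likely release soluble material that promotes HCT-116 migration and invasion. The scratch shows faster movement without an imposed gradient, while the inserts show more cells crossing matrix towards the medium, which could combine greater motility, chemotaxis and matrix degradation. Extra division may inflate the numbers somewhat, but it is very unlikely to explain both results. I'd go ahead as planned. You would only need normal fibroblast medium as a further comparison if you wanted to claim that the activity is specific to cancer-associated fibroblasts.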